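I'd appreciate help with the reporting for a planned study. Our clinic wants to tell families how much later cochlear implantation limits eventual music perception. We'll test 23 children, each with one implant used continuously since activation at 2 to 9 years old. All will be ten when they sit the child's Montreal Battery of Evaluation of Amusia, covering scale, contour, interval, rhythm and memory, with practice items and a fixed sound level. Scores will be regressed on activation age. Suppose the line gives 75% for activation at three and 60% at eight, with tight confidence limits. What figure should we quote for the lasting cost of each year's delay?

Your line falls 15 percentage points over five years, or three points per year, but it helps to follow what goes into that number. A child is deaf for a period, has the implant activated, learns to listen with it, and is then tested at ten. The child activated at three arrives with seven years of implant experience, while the child activated at eight has two. Because everyone is the same age and has used the implant continuously, each extra year of delay is exactly one year less of use. The regression cannot separate the two, and neither tight confidence limits nor adding years of use as a covariate will help.

For the whole slope to be a lasting cost, experience beyond the first couple of years would have to add nothing. That is not safe to assume, because children's listening skills can keep developing for years after activation, and your latest recipients will have had only about one. A gain of three points per year of use, just three items on a 100-item battery, would reproduce your entire result with no permanent penalty. Early deprivation could well do lasting harm too, but whatever the later recipients gain after ten is left out of your measurement. Full catch-up and a permanent gap could give the same line.

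You therefore shouldn't quote any figure for lasting cost from this study. You can say that, at age ten, scores were about three percentage points lower for each year of later activation, reflecting both later implantation and shorter use. To estimate what persists, retest these children in their later teens or adulthood, once scores have levelled off, or add children tested at other ages with long, overlapping durations of use and age-matched hearing norms. The gap remaining at that plateau is the one families are asking about.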